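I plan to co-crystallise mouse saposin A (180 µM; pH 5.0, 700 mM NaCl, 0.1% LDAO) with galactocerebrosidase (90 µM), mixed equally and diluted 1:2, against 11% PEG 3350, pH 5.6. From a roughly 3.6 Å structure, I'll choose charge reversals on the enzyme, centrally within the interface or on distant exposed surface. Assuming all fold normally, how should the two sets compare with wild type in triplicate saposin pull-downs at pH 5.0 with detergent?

Let's start with what the crystal can tell us. At 3.6 Å we can place two known folds and see which surfaces meet, although individual side chains and salt bridges will be uncertain. That is enough here, because we are choosing residues in the middle of a buried patch.

Could we pick a lattice contact by mistake? The saposin starts in high salt, which screens electrostatic attraction, but mixing and dilution lower that substantially. We also have acidic pH and detergent, which favour the open, lipid-carrying saposin that the enzyme recognises. An extensive contact that brings the saposin's hydrophobic cavity towards the active site would be hard to explain by packing alone, so we should check for that geometry before choosing residues.

Next, could any reversal affect binding just by changing the enzyme's net charge? Saposin A is acidic, so some long-range effect is possible. However, a distant change of up to two charges on a large protein is screened by solvent and salt. A central reversal removes a favourable contact and puts an incompatible charge in a confined space. Roughly 1.4 kcal/mol costs us tenfold in affinity, which is plausible centrally and unlikely at a distance.

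So we expect most central reversals to pull down much less saposin than wild type, some at background, while distant reversals stay close to wild type. An occasional interface residue may tolerate the change. We should keep the pull-down salt modest, hold detergent constant and normalise to captured enzyme. That pattern would support the crystallographic interface as the one used in solution.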